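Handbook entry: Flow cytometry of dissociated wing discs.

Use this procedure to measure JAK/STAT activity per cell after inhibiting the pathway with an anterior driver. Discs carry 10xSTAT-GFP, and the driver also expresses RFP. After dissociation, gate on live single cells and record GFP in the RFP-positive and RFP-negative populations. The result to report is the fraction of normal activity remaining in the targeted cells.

The RFP-negative gate usually serves as the reference, but stat92E or dome RNAi can make it abnormally bright. Both release the pathway's brake on its ligand, Unpaired, which overstimulates posterior cells before dissociation and can redirect their fate.

1. Inhibit with truncated Dome where possible. Its block may be less complete, but it sequesters the ligand that RNAi lets spread.
2. Divide each gate's background-corrected GFP by that of the same gate from driver-only discs, because these provide an unperturbed baseline.
3. Report both ratios, since a negative-gate value above one reveals stimulated neighbours.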